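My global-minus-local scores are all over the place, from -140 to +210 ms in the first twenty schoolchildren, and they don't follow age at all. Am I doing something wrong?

Probably not. My best bet is ordinary measurement noise, because children's response times vary a lot and a difference score carries the error from both conditions. With a trial-to-trial standard deviation of 300 ms and 20 trials per level, each child's score has a standard error of about 95 ms, enough to produce your whole range. Twenty children is also too few to rule out an age trend, since detecting a correlation of 0.3 takes about 85.

The quickest check is to calculate each child's score separately from odd and even trials and plot one against the other. If the halves disagree, noise is the likely answer. Aim for at least 60 to 80 usable trials per level, in short, game-like blocks, over two sittings if needed.

Next, look at the raw trials of the most extreme children, since a few lapses or a misunderstood instruction can move a mean a long way. Use correct trials only, drop responses under about 200 ms, and see whether medians pull the scores in. Accuracy near or below chance on incongruent trials suggests that a child was answering the wrong level. Practice to eight correct out of ten, with a picture reminder before each block, helps prevent that.

If the halves agree, split the scores by which level came first, assuming the levels are blocked. Children often speed up with practice, which can look like a stable bias in either direction. A global, local, local, global order, reversed for half the children, reduces this. Also check whether the slowest children have the most extreme scores, and if so use log response times so that general speed doesn't obscure age differences.

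If accuracy is good and order has little effect, keep collecting, as children do differ and negative scores are legitimate. Even if individual scores stay noisy, you can test the level by age interaction in a trial-level mixed model, with a random level slope for each child. If you change the procedure, treat these twenty as a pilot.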